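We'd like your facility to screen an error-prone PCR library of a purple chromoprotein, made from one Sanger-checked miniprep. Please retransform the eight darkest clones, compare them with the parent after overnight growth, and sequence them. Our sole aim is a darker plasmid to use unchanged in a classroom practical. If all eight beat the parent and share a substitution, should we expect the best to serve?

Clones from a single library can agree just because of where they came from. A minor template variant may become dominant before screening, so a substitution in all eight could be irrelevant to colour. That could well happen here.

It only misleads, however, when someone uses recurrence to decide which mutation works. You will use the whole plasmid, chosen by direct comparison with the parent in fresh cells. Its advantage stands whichever change is responsible.

So yes, expect it to serve under the same growth conditions. We'll run the screen as requested and send you the darkest confirmed clone with its sequence.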